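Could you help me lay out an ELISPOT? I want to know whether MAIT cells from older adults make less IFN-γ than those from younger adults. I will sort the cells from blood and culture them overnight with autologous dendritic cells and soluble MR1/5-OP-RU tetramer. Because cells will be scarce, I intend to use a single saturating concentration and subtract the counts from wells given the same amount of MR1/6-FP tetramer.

Spend some cells on a pilot, or you could be subtracting a real response. With dendritic cells, concentrated 6-FP tetramer induces IFN-γ, even though it does nothing when coated on a plate. That rests on one clone, without quantification, and primary MAIT cells may differ. Using cocultures from both age groups, run the two tetramers side by side at your intended concentration and a few dilutions, plus wells without reagent. Going lower isn't guaranteed to clear a raised control, but try it first. Commit your samples once a shared dose gives a 5-OP-RU response with 6-FP at baseline.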